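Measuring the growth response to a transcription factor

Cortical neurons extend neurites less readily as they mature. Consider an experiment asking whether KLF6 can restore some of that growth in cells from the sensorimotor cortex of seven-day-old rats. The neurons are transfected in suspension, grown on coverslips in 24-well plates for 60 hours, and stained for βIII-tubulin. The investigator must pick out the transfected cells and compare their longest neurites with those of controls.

Use untagged KLF6, and label the cells with a second plasmid encoding EGFP. Every microgram of DNA should contain 0.2 µg of reporter and 0.8 µg of KLF6 or inert control plasmid.

Joining gene and label as KLF6-2A-mCherry looks tidier, but can sacrifice most of the growth response. The closely related VP16-KLF7 tolerates this arrangement, which shows that family resemblance is an unreliable guide. By comparison, co-transfection sacrifices little, since few labeled neurons miss the test plasmid. The penalty is only roughly known, so measure any linked construct against untagged KLF6 before adopting it.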